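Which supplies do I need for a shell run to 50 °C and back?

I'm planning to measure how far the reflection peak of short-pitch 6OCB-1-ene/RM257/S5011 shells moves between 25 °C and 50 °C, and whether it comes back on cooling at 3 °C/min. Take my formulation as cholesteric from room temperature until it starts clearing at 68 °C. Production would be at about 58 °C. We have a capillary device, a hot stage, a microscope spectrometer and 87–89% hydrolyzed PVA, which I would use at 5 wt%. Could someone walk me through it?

You already have what you need. The PVA grade decides survival when these shells are heated into the isotropic phase and then cooled: in 5 wt% of 87–89% hydrolyzed PVA, they burst within seconds of becoming cholesteric again. Yours never make that transition. Production is 10 °C below clearing and the top of your scan is 18 °C below it. Your grade works for shells that are made and kept cholesteric.

First, prepare the aqueous solution with 5 g of PVA per 95 g of water. Stir with heat until it dissolves, then bring it to the production temperature. The same solution serves as the inner and outer phase.

Next, bring the liquid crystal and the device to 58 °C. Adjust the three flows until each liquid crystal drop encloses a single aqueous core, and collect the shells in a vial of the outer solution. Cap it and anneal at 58 °C for about 12 hours so that the helix alignment settles.

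Let the suspension cool, transfer some into a flat glass capillary, seal the ends, and mount it on the stage at 25 °C. Take a dark spectrum and a mirror reference. Pick several well-separated shells and record the central reflection spot of each, where the light meets the shell at normal incidence. Calculate reflectance as (sample − dark)/(reference − dark).

Then warm to 50 °C, let the temperature settle, and measure the same shells. Cool at your planned 3 °C/min to 25 °C and measure them again.

Finally, locate the center of each reflection band. The value at 50 °C minus the initial value gives the thermal shift, and the final value minus the initial value tells you how completely it reverses. Report the mean and spread of both across shells. Go ahead and make the batch with the PVA on your shelf.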